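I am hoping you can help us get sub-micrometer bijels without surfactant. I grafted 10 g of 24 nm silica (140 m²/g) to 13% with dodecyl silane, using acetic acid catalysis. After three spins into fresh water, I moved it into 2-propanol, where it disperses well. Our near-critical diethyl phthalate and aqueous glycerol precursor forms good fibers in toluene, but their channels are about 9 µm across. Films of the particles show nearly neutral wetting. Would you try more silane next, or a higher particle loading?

I would first change the pH of your last water dispersion. It was probably still near 3, and silica retains the effect of that pH after moving into 2-propanol. Taking it to 7–8 should make your channels roughly ten times narrower. You might expect added charge to hinder adsorption and delay jamming, but here the more ionized particles give the finer structure. Your films would look much the same either way.

Here is my plan.

1. Graft two 10 g lots in ethanol, water and acetic acid at 70 °C. The silane amount is coverage fraction × mass × specific area × silanol density / Avogadro's number. With 4 silanols/nm², you need 1.2 mmol for 13% and 1.6 mmol for 17%.
2. Give each lot its three water washes, record the pH, and reserve a little as a reference.
3. Divide the remainder and stir in 0.1 M NaOH until one half settles at pH 7 and the other at pH 8. Take the most care here. Trust the electrode over a calculated volume, and remember that silica dissolves past pH 10.
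4. Spin each portion into 2-propanol twice, ending at 30–40 wt% solids. Its size should stay close to 24 nm, and its electrophoretic mobility should be modestly more negative than the reference.
5. Hold the loading at 16 wt%. Use about 43 vol% 2-propanol, 21 vol% diethyl phthalate and 36 vol% of 30 wt% aqueous glycerol, and extrude into toluene. I expect most from 13% at pH 8 and 17% at pH 7.
6. Take confocal measurements along the whole radius, since the rim can flatter a fiber. To keep imaging specimens intact, use hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide, for those specimens only.

Nobody has proved why this works, so use the reference to confirm it with your silica. Test it afresh before applying it to surfactant-assisted or thermally quenched bijels.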